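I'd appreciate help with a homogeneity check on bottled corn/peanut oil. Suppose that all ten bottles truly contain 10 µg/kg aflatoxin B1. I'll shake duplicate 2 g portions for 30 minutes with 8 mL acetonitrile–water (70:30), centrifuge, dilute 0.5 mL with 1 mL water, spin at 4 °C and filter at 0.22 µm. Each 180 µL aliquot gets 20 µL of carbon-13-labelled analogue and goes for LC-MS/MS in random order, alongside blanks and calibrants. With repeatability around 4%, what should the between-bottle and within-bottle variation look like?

You should see a within-bottle standard deviation of about 0.4 µg/kg and a between-bottle component close to zero, so the batch should be judged homogeneous.

Because the bottles are identical, all the scatter comes from the measurement. With full recovery, most individual results will fall between 9.2 and 10.8 µg/kg. The bottle means will still differ, with a standard deviation of about 0.28 µg/kg, which is 0.4 divided by the square root of two.

In a one-way ANOVA, both mean squares should be around 0.16, giving an F near 1 against a 5% critical value of 3.02 for 9 and 10 degrees of freedom. The between-bottle variance is half the difference between those mean squares. It will be negative about half the time, in which case you report zero, and an estimated standard deviation of 0.2–0.3 µg/kg can also arise by chance.

Adding the labelled standard after extraction leaves extraction losses uncorrected, but a loss shared by every bottle only lowers the mean and won't create differences between them.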